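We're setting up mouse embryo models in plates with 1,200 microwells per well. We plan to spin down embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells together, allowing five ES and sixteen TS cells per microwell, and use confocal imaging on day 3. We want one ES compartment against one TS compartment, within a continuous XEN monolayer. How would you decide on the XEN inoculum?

Notice that your coat and your TS compartment both start by attaching to the same few ES cells. When a resource stays fixed, every additional user leaves less for the rest. A fungus responding to a bacterium across agar, for instance, shows little pigment when it grows thickly, possibly because each cell gets too little of the inducing chemical.

Your scarce resource is ES surface, and TS stands to lose it. If you calculated enough XEN to cover the finished structure from the outset, you could get handsome coats around the wrong contents.

XEN sticks to ES more firmly than TS does, so correct assembly relies on its being scarce at first. About ten per microwell can surround ES and strand TS outside, while about five let TS dock and cover both afterwards. Start with 6,000 XEN cells per well, which averages five per microwell. Experience elsewhere is mixed, so run 4,800 and 12,000 alongside, changing nothing else. Stain every lineage on days 1 and 3. Don't top up an incomplete day 1 coat, which is normal. Choose by ES–TS contact together with full coverage on day 3.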